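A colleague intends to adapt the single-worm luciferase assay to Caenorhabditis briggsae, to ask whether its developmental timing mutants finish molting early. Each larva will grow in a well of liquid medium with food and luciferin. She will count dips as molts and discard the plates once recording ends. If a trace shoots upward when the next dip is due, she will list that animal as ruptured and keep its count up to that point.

Keep the plates, because that rule could misreport both the molt count and the injured tissue. In liquid-grown C. elegans lin-28; lin-46 double mutants, a rise replacing the fourth dip accompanies failed shedding of the pharyngeal cuticle, yet is easily mistaken for vulval bursting, which also increases light. The link is established only there, so in C. briggsae she should record a suspected defective molt. She should then recover those worms, match them to their traces, and inspect the heads for attached cuticle or a torn pharynx, checking the vulvas too. Approve the plan with that inspection added.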